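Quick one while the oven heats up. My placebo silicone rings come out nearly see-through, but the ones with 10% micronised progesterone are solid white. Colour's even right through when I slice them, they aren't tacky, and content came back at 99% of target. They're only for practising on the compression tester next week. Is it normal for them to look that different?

Yes, that's completely normal. Silicone dissolves only a small amount of progesterone, so at 10% nearly all of it sits in the rubber as fine crystals. These scatter light and turn the ring white, while the placebo stays translucent. Even colour, no tackiness and 99% content all point to a well mixed, properly cured batch, so carry on as you are.

On the tester, the loaded rings may be a little stiffer than the placebos because the crystals act as a filler. Give both sets the same cure and at least a day at room temperature, and use uncut rings. Set up the fixture with the placebos first, then wear gloves for the loaded ones and wipe the plates afterwards, as a little progesterone can rub off.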